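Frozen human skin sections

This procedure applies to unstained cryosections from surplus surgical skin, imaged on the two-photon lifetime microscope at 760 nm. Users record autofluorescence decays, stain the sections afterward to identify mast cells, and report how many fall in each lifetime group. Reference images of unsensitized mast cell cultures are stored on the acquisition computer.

1. Measure both lifetime groups in a pilot section. The culture references mislead because long-lifetime cells switch from brighter to dimmer in tissue.
2. At constant power, multiply pilot time by required photons divided by the dim group's binned counts, so that their decays can be fitted.
3. Set the threshold to retain those cells, because losing them inflates the short-lifetime share.
4. Recalibrate before imaging volunteers. Short-lifetime cells are only about a quarter brighter in sections, but about 2.5 to 2.7 times as bright in living dermis.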